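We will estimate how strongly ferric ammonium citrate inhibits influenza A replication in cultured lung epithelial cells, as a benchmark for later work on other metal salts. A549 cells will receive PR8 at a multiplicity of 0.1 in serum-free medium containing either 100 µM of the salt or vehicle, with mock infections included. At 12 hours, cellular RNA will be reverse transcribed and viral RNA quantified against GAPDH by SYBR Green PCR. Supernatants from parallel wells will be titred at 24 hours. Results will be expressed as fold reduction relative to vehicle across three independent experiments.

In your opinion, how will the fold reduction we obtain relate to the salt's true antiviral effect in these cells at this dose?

A fall in virus yield could reflect injury to the host cells, since iron can promote oxidative damage and serum-free medium offers little protection. To create even a fivefold reduction that way, however, the salt would have to kill or disable roughly 80% of the producing cells. A549 cells have strong antioxidant defences, and 100 µM ferric ammonium citrate for 12 to 24 hours is an ordinary iron-loading exposure that they should tolerate well. Normalising to GAPDH also largely cancels modest cell loss in the RNA measurement, and treated mock wells would reveal gross damage.

The salt could also carry over into the readouts. RNA purification removes nearly all of it before reverse transcription, and residual inhibition would tend to affect both targets. In the titration, a hundredfold dilution leaves at most 1 µM, which is unlikely to suppress infection of the indicator cells.

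The measured fold reduction should therefore be a fair estimate of the salt's true antiviral effect in A549 cells at this dose, and a usable benchmark under matched conditions. The RNA and titre reductions should be reported separately and need not be equal, because one measures intracellular accumulation at 12 hours and the other infectious output at 24 hours.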